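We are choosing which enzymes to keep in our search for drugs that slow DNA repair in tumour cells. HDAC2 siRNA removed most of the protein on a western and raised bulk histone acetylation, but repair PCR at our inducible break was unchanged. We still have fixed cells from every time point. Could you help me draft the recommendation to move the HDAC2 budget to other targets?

Most people would cite the blot and drop HDAC2, but leftover enzyme may still supply one break. First immunoprecipitate HDAC2 and its substrate mark H3K56ac from every time point, amplifying beside the cut. Subtract IgG from percent input, divide knockdown occupancy by the non-targeting control wherever that clearly exceeds background, and normalize acetylation to H3. Recruitment with falling acetylation, however late, leaves the target unresolved, so retest with a degron or inhibitor. Recommend dropping it only if repair stays normal while local function is suppressed throughout.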